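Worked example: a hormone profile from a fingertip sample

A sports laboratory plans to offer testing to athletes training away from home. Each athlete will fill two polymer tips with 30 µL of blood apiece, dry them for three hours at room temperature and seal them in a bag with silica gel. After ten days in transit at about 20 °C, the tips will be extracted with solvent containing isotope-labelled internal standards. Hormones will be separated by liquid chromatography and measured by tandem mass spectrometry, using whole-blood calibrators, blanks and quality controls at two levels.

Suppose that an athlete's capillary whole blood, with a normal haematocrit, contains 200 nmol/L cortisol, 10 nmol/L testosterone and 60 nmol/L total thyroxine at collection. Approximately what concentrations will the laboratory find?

I start from the fact that these hormone assays were developed on serum, kept cold and mixed with internal standard as a liquid. They rely on the analyte surviving until extraction and being recovered as it is from the calibrators. Does dried blood meet those conditions?

Any loss in transit would go uncorrected, because the labelled standards arrive afterwards. To matter, it would have to exceed ordinary assay variation of roughly 10–15%. But cortisol, testosterone and thyroxine are robust small molecules, drying largely stops enzyme activity, and silica gel keeps moisture low. Thyroxine is routinely measured in posted newborn blood spots. Over ten days at 20 °C, I would expect losses of a few per cent at most.

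I also wonder about incomplete release from the tips. Whole-blood calibrators, dried and extracted in the same way, should share that loss, and a normal haematocrit removes the main reason for a mismatch. Red cells make the values differ from serum values, but the stated concentrations already refer to whole blood.

I therefore expect about 200 nmol/L cortisol, 10 nmol/L testosterone and 60 nmol/L total thyroxine, each within roughly 10–15%.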